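When can a real effect disappear in a comparison?

Consider rats given an antibiotic by mouth to alter their gut bacteria. Injected animals are supposed to show only its effects elsewhere in the body. But repeated abdominal injections of vancomycin also lower bacterial metabolites, possibly because some drug arrives through bile, so subtracting them understates the gut's contribution.

Or consider mice carrying inserted DNA that lets an enzyme delete a gene. In one Atf4 line, the insert already wrecks the gene's splicing. Controls without the enzyme lack the protein, and deletion appears harmless. In both cases, the reference has already travelled in the treatment's direction.

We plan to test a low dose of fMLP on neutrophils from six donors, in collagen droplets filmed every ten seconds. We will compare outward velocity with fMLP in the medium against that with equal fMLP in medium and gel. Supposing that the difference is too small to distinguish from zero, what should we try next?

Examine the reference before changing the dose. The cases line up as follows.

| Case | Reference | What it may already show |
|---|---|---|
| Rats | Injected drug | Lowered metabolites |
| Mice | Insert without enzyme | Missing protein |
| Droplets | Equal fMLP | Outward movement |

The match is one of logic, and the last row rests on limited observations. Neutrophils can drift outward despite equal additions, possibly because collagen adsorbs attractant and leaves less free inside. Subtraction could then cancel much of a weak response, and you would wrongly call the dose inactive.

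Repeat at the same dose, adding fMLP-free and gel-only droplets for every donor. Confirm that fMLP-free outward velocity is near zero, and use it as the baseline for chemotaxis, with confidence intervals across donors. Gel-only droplets should give negative velocities if cells follow the peptide. Let the equal-fMLP condition measure the increase in speed, and report its drift as a separate result.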